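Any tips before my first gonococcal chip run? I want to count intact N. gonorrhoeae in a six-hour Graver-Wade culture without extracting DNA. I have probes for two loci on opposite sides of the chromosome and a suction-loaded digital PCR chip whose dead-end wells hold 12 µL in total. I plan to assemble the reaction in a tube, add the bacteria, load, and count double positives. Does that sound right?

Best answer: Change the order. Pull 2.5 µL of cells, diluted in Graver-Wade, into the chip by themselves. Follow with 8 µL of PCR mix containing 5 µL of 2x master mix, then seal straight away with oil.

PCR reagents can lyse gonococci. In your tube, that would let chromosome fragments drift apart and cost you double positives. Inside a well, a burst cell still supplies both loci. Fast pipetting merely shortens the time spent in the tube. How much very rapid premixing loses is unsettled, so run it alongside to find out.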